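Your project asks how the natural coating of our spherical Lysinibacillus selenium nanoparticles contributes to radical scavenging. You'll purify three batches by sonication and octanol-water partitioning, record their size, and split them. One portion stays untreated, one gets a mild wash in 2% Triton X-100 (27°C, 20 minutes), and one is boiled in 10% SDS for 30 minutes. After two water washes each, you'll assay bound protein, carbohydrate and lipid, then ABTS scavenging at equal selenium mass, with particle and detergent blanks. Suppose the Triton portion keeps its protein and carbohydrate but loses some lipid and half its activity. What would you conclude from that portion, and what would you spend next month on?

We start with the tempting reading: lipid fell, protein and carbohydrate stayed, so lipid supplied half the scavenging. That subtraction works for a dissolved antioxidant, where equal mass means equal access to the reagent. Our reaction happens on particles, so equal selenium mass is a fair comparison only if the accessible surface stays comparable.

Some alternatives are already covered. Splitting each batch controls for differences between preparations, matching selenium corrects for material lost in the washes, and the blanks account for particle color and the reaction of free detergent with ABTS. Wholesale removal of the coating is excluded by the retained protein and carbohydrate.

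However, we recorded size only before splitting. The coating helps keep these particles apart, and we have since extracted part of it and put them through two washes. They could have aggregated, though findings on size after detergent washes conflict, and destabilized amorphous selenium spheres can also reorganize into larger crystals or rods. A short wash at 27°C makes crystallization less likely than boiling does, but offers little assurance against clumping. Nor does retained protein help, since it would still be measured inside an aggregate. For compact spheres, area per mass varies inversely with diameter, so doubling the diameter could explain the entire loss. Loose clusters would hide less surface, but could still slow the reaction in a fixed-time assay. None of our blanks corrects for this.

We can therefore conclude that Triton treatment lowers both lipid and activity, but a month spent identifying antioxidant lipids would risk chasing a change in dispersion. We would spend it repeating the untreated and Triton comparison across the three batches, measuring size by light scattering in the assay medium and shape by electron microscopy after the final wash, alongside ABTS. If the particles have clumped or changed shape, the loss cannot be assigned to lipid chemistry. If they remain comparable, lipid becomes a reasonable candidate for a later add-back experiment.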